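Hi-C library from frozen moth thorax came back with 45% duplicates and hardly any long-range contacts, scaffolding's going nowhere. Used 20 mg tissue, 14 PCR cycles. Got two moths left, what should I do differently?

My best bet is that too few proximity ligation products formed, because of degraded chromatin or poor fixation, and 14 cycles then overamplified what little there was. Fewer cycles alone won't restore long-range contacts.

Before using another moth, run the existing reads through pairtools and check any saved aliquots on a gel.

- Damaged chromatin or poor fixation is likeliest. Smeared undigested DNA indicates degradation, while many interchromosomal pairs suggest weak crosslinking. Grind under liquid nitrogen and put the powder straight into fresh 2% formaldehyde for about 20 minutes at room temperature, then quench with glycine.
- Poor digestion or ligation comes next, and gives mostly inward-facing pairs under 1 kb with few ligation junctions. DNA should drop to a smear after digestion and shift back up after ligation. Remove wings and scales, filter the nuclei through a 40 µm strainer, wash well, and use fresh ligase buffer. If both gel shifts look good, suspect the biotin fill-in, removal from unligated ends or bead washes.
- Too few nuclei would explain the duplicates, since thorax is largely muscle and cuticle. Use head plus thorax, up to about 50 mg if available, and check the nuclei with DAPI. Aim for at least a few hundred nanograms of ligated DNA, and set the cycle number by qPCR, ideally 8 to 10.

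Rehearse on a fresh, expendable moth of any similar species, then process just one of yours. Save aliquots before digestion, after digestion and after ligation. Sequence one or two million pairs first, and look for roughly 20% or more of unique pairs joining sites over 10 kb apart on the same contig, allowing for less if your contigs are short.

If that fails, send the last moth on dry ice to a facility experienced with insect Hi-C. Meanwhile, a chromosome-level relative can order your contigs provisionally with RagTag, though it may hide real rearrangements.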